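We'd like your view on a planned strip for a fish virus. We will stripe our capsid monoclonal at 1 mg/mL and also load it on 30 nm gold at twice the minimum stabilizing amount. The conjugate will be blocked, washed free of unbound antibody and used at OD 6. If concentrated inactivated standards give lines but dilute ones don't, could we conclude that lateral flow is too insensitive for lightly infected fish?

Most people would first suspect loose antibody competing with the gold, but your washes take care of that.

I would look instead at the fact that labeling and capture both spend the same limited resource. Whenever one participant takes up most of a common supply, the other appears to perform badly, even if nothing is wrong with it. The CRISPR enzyme Cas12a, for instance, detects its target slowly among unrelated DNA, probably because decoy sequences keep it occupied.

In your strip, the supply is capsid epitopes, and the conjugate has the whole migration in which to fill them. Concentrated standards may retain enough open sites for capture while dilute ones slip past the line fully labeled. You could abandon a workable format because of its dosing. This explanation is inferred from line intensities, and labs have had mixed results: some strips are best near OD 0.5, and others gain until background intervenes at OD 4–6.

So that conclusion would be premature. When a single monoclonal does both jobs, too much per particle or too much conjugate can weaken the line, even with a washed preparation and a repetitive capsid. Please make conjugates at 0.5, 1, 1.5 and 2 times the minimum loading and check their spectra for aggregation. We'll run each at OD 0.5, 1, 2, 4, 6 and 8 in a fixed volume, with duplicate blanks and weak positives in fish extract. We can then judge sensitivity from replicated serial dilutions, using the strongest stable condition with clean blanks.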